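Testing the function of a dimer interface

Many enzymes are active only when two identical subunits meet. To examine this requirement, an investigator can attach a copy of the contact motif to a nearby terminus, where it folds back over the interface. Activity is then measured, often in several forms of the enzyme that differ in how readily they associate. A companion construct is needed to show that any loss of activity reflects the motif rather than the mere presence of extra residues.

Tethering makes weak binders effective by keeping them concentrated near their target. Consequently, a substitution that destroys dimerization when present in both subunits may leave an attached motif fully inhibitory. Strongly associating forms offer no assurance, as they may also bind the motif more tightly.

Prefer a scrambled control that retains composition and linker but misaligns the contact residues. At equal concentrations, the native fusion should inhibit while the scramble matches unfused enzyme. This guidance derives from one protein, so confirm the pattern for every enzyme form, activator and buffer used.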